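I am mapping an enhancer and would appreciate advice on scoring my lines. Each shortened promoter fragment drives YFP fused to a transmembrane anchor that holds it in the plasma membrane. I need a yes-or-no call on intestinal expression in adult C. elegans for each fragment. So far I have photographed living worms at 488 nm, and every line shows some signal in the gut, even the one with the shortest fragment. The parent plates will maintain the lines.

Scoring living worms is customary, but their gut granules glow regardless of promoter activity, making negative lines look positive. Rinse adults without anesthetic, add 95°C water, and cool promptly, using the shortest exposure that clears the granules (try a few seconds to a minute). Anchored YFP should generally survive, although soluble YFP would fare poorly. Score membrane outlines against equally heated nontransgenic worms, ignoring the rounded lumen. Validation is still sparse, so first confirm that a known positive line retains its live brightness and pattern at identical settings.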